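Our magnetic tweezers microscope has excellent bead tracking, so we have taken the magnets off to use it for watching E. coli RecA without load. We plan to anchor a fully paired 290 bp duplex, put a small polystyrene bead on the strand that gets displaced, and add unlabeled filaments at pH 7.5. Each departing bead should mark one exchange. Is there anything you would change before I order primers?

Shorten the bead-carrying strand to 218 nucleotides and center it on the anchored strand. That leaves 36 unpaired bases at both ends, which must be complementary to the invader. Without force, short blunt duplexes hardly exchange at pH 7.5, so your present design would mostly report beads falling off. The tails probably give filaments an easier start.

Gel-purify the annealed target and run a RecA-free chamber alongside it. Expect roughly a fifth of the beads to leave within 15 minutes, against several percent in the control. These yields are not widely tested, so confirm them on your instrument.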